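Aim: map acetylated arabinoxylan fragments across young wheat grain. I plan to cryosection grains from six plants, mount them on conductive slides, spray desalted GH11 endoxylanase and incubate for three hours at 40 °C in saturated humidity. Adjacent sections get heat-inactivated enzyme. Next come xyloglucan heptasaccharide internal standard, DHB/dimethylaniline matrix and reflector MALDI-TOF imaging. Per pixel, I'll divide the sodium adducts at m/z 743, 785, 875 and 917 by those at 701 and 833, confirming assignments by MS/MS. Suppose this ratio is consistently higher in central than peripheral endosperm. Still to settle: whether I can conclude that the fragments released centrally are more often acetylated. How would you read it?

Working through the masses, I get sodiated chains of five and six pentoses at 701 and 833, with the other four peaks representing their singly and doubly acetylated forms. The ratio therefore compares closely related molecules within one pixel. Differences in sodium supply, matrix deposition and suppression should largely cancel. Acetylation may alter ionisation efficiency, but a roughly constant bias would not create a gradient.

Other grain sugars could interfere, yet the nearby hexose oligomers fall at 689 and 851 with sodium, or 705 and 867 with potassium. These are easily resolved, and MS/MS checks the assignments. The inactive-enzyme sections will reveal pre-existing fragments and background peaks.

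I next wonder whether acetyl groups survive the incubation. Migration between hydroxyls leaves the mass unchanged, and these mild conditions should cause little chemical hydrolysis. Native esterases could remove some groups, which the inactive-enzyme control would not exclude. However, that explanation needs substantial, regionally different activity against these particular esters, and nothing given points to it. I regard it as a small residual risk. Diffusion in the humid chamber should mainly blur a broad regional contrast.

The largest selection happens at digestion. GH11 needs relatively unsubstituted stretches of backbone, so heavily decorated arabinoxylan stays in the wall or emerges as larger fragments. Regional differences in arabinose substitution or accessibility could therefore change which material is sampled. That would undermine a claim about acetylation of the whole polymer, but your conclusion concerns the released fragments, and it holds even if enzyme selectivity contributes to their composition.

I would go ahead as planned and read the result as you propose: among the five- and six-pentose fragments measured after GH11 digestion, a larger share is acetylated centrally than peripherally. I am fairly confident that the risk of an artefact producing that pattern is low.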